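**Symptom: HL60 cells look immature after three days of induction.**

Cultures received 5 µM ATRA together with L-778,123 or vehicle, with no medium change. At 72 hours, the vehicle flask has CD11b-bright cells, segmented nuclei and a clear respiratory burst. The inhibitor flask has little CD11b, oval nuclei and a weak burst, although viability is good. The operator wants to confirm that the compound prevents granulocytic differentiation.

**Likely cause:** The cells may be differentiating. Continuous L-778,123 suppresses all three readouts despite strong induction of granulocytic genes. Impaired vesicle trafficking probably explains the staining, though this is unproven.

**Action:** Base the decision on mRNA.

1. Repeat with untreated and compound-only flasks added, and prepare both ATRA flasks in duplicate.
2. After 24 hours, wash the duplicates into medium containing neither agent. At 5 µM, this ATRA pulse is sufficient.
3. On Day 3, quantify ITGAM, ITGB2 and JAML by RT-qPCR. Check reference stability, since ribosomal transcripts decline with differentiation.
4. Calculate 2^(−ΔΔCt), where ΔCt is target Ct minus reference Ct, and ΔΔCt is sample ΔCt minus untreated ΔCt.
5. Assay surface CD11b and burst in washed and unwashed cells.

**Interpretation:** Induction that resembles the ATRA control and clearly exceeds untreated and compound-only levels means that the program proceeds. CD11b and burst after washout confirm functional maturation, although nuclei should remain unlobulated. Record a block only if viable cells also fail to induce the transcripts. No cutoff is validated, so repeat borderline results independently.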